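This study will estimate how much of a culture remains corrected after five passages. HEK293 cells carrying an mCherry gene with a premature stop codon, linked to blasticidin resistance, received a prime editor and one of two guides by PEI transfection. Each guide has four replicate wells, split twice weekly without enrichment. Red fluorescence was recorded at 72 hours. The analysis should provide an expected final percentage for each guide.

Primary endpoint. Wells will be read at three-day intervals through passage five, continuing if values are still moving. We will report the stable percentage and retention, defined as late fraction divided by 72-hour fraction. Guides will be compared only on matching days.

Rationale. Inheritance of the repair suggests a plateau, but we anticipate a decline. The cells that received enough plasmid to be edited probably also bore the most delivery toxicity. When they are a small minority, falling one doubling behind roughly halves their share. Support for this mechanism is indirect, so two controls are included.

Controls. After sorting and recovery, red cells will be combined 1:1 with nonred cells and, in parallel, with parental cells. Ratios that hold on days 3, 6, 9 and 12 while the original wells decline will indicate a delivery effect. Cultures with and without blasticidin will test for reporter silencing.

Contingency. Poor retention will prompt a change to low-toxicity reagents, ranked by late yield. Failing that, we will integrate a puromycin-selectable editor with piggyBac, using CAG because CMV can perform poorly after integration. Editor expression will be verified before either guide is rejected.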